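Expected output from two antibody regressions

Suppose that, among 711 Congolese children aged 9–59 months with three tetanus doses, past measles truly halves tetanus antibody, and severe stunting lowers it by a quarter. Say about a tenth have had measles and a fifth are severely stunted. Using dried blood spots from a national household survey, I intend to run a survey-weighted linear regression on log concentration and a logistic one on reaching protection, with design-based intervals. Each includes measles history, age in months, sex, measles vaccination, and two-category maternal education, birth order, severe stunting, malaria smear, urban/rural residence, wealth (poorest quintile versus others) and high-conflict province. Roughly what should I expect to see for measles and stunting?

The linear model should return natural-log coefficients near −0.69 for measles and −0.29 for stunting, or geometric mean ratios of 0.50 and 0.75.

Overlap among poverty, education, residence and stunting could destabilize these estimates, but only if the other predictors nearly determined who was stunted or had measles. Such binary indicators usually correlate modestly, and stunting occurs across all these groups. Even if the others explained 20% of its variance, its standard error would rise only about 12%.

Precision depends mainly on having about 71 measles cases and 142 stunted children. Assuming a log standard deviation of 1.3 and a design effect of 1.5, rough 95% intervals would be 0.33–0.75 for measles and 0.55–1.03 for stunting. With the protective threshold near the middle of the distribution, the odds ratios would be roughly 0.4 and 0.7.

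The models should therefore separate the two effects. Expect a clear measles association, especially in the linear model, and a smaller stunting association that may well miss significance.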